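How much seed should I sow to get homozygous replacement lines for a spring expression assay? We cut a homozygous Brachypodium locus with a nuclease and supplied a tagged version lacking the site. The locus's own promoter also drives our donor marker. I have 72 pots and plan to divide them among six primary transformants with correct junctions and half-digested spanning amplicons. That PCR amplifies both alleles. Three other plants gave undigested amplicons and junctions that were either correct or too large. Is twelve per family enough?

Twelve is enough if the parent is a nonchimeric replacement heterozygote. The chance of at least one homozygote is 1 − 0.75^n, which is 97% at n = 12. But no number of seeds helps if the parent has nothing to transmit, so change your parents.

Give 36 pots to the three undigested plants, oversized junctions included, provided that your starting-line control cut completely. Use the other 36 for three half-digested plants. Loss of both sites probably signals the intense early cutting that yields heritable events, and a large junction can be true targeting with an end-joined side. By contrast, your shared promoter allows randomly integrated, recombined donor to produce a perfect junction. Half digestion may reflect only a small mutation or a somatic sector.

Before assaying expression, identify offspring that retain the junction, lack the original allele, and yield only donor-derived spanning product. Check both ends by blotting and long-range PCR, since an imperfect border could affect expression. The ranking is based on little evidence and only improves your odds, so schedule the assay after genotyping.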